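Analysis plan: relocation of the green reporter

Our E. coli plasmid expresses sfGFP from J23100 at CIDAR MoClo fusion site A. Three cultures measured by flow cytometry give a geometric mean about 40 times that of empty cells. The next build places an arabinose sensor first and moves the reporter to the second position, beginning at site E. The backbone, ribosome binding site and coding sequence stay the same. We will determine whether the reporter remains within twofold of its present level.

We expect it to fall roughly tenfold or more, because the four-base scar lies in upstream DNA that RNA polymerase contacts, and site E weakens J23100. We will therefore measure both junctions side by side. If the loss exceeds twofold and site A cannot be kept, we will insert 36 random bases between scar E and the promoter. We will screen about 190 clones against the site A geometric mean, then retest and sequence the matches and verify the final plasmid. We will not substitute a designed neutral spacer, since these behave unpredictably.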